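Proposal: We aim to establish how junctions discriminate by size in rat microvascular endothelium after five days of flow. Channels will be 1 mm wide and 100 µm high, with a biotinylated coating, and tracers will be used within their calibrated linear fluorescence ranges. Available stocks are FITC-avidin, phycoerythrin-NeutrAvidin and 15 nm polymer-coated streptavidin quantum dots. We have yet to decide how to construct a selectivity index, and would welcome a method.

Review: Readers will wonder whether such different labels can be compared, but with linear signals, dividing each by its own luminal intensity cancels brightness. What concerns me is that the stocks include two classes of object, proteins and a coated particle.

A ratio of two rates characterises a filter only when that filter controls both. If surface chemistry sends one object along another path, the ratio compares the paths, however neatly the diameters are spaced.

In these cultures the proteins deposit at junctions. The dots appear over cell bodies and seem to cross there, although the role of their amphiphilic coat remains a guess. Their resting apparent permeability is some four times that of avidin, so a dot-to-avidin index would suggest that junctions favour larger solutes.

Assign routes first, since size is predictive only among tracers that cross the same way. I recommend defining the index as phycoerythrin-NeutrAvidin permeability divided by FITC-avidin permeability, which should be near one third at rest.

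Perfuse each at about 0.1 µM in 1% albumin and record the luminal intensity, I₀. Measure the captured signal, I, in the same segment every two minutes for twenty minutes, after brief flushes. Calculate P = (dI/dt)(V/A)/I₀, where the volume-to-area ratio V/A is about 45 µm for your channels. Finally, add 10 nM platelet-activating factor to reveal leak sites, and verify that both proteins deposit on cell borders or corners.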